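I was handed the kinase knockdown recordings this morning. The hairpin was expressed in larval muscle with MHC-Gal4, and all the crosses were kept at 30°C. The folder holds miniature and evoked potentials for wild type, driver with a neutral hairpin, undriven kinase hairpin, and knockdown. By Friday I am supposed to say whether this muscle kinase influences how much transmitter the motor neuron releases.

Each evoked potential is roughly quantal size times quanta released, and when quanta shrink, the neuron compensates by releasing more. A muscle driver can trigger this unaided. At 30°C, my driver control may have miniatures a good third smaller and release half again as high as wild type.

So I have two different baselines. If the kinase supports compensation, knockdown could bring release right back to the wild-type level, and insisting that it differ from every control would bury it.

I'll divide mean evoked by mean miniature amplitude for each junction. First I'll compare driver with wild type, since the offset is thinly documented and untested with hairpins. Then I'll test knockdown against driver, and undriven hairpin against wild type for leak.

If miniatures match the driver's but release falls, either compensation or baseline release has suffered. Heat can also break compensation when receptors are impaired, so I'll repeat at 25°C and verify knockdown there. I won't write "homeostasis" unless a comparable receptor impairment is compensated under those same conditions.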